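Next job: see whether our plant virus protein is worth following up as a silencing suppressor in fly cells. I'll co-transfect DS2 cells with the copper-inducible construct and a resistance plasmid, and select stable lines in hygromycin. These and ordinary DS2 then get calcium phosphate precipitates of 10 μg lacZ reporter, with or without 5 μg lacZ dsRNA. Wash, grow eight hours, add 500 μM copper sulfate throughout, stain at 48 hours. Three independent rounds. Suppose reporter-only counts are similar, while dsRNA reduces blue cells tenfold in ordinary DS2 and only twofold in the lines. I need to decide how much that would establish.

I'll start with the size of the effect. Blue cells remaining rise from 10% to 50% of the reporter-only count, a fivefold difference. Similar reporter-only counts argue against large differences in delivery or copper response.

Could making stable lines itself weaken RNA interference? Hygromycin acts on translation, resistant cells inactivate it, and selection gives no obvious advantage to cells lacking Dicer-2 or Argonaute-2. To explain the result, nearly half the transfectable cells would have to lose silencing, or all of them would need a substantial defect. That could happen in one odd clone, but is unlikely across lines that are normally pools of many integrants.

Might small RNAs from the integrated arrays saturate the machinery? Assuming 500 bp, 5 μg of dsRNA is about 15 pmol, or roughly two million molecules per cell for five million cells. Even 1% uptake could yield several hundred thousand siRNAs per cell. Array-derived RNAs would have to crowd out much of that, whereas stably transformed fly cells generally remain good at RNA interference. The trigger also outnumbers the roughly 2 pmol of plasmid, so it should not run short.

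Then there is timing. The dsRNA has at least eight hours before copper induces the viral protein, which needs several more hours to accumulate, while dicing and loading can begin within hours. Apart from promoter leak, silencing gets a head start. That would tend to understate suppression and could explain the remaining twofold reduction, but it would not create a false rescue.

I would take this as good initial evidence that the protein partially suppresses dsRNA-triggered silencing in fly cells, and I would follow it up. It would not establish the step affected or the protein's full potency. In the follow-up, I would confirm expression, induce before transfection, and use a frameshifted construct to tie the effect firmly to the protein.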